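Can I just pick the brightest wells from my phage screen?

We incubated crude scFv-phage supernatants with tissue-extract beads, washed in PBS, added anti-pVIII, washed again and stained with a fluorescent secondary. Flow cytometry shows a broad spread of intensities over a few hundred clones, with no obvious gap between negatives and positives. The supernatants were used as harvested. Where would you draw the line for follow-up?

These intensities arise from antibody labelling the coat of any phage on a bead, whether its scFv bound or it merely stuck. Richer supernatants leave more stuck phage, so your spread may partly reflect yield, which moving the line won't fix.

Rerun without the first wash. Following overnight binding at 4°C (100 µL supernatant, 40 µL beads, about 200 ng protein), pipette anti-pVIII into the untouched mixture to 1 µg/mL. Give it an hour on a shaker at room temperature, pellet, wash once with PBS, and use secondary at around 4 µg/mL. This can lower background and loosen its link to titre, presumably because unbound phage use up excess antibody.

Support for this is narrow, and detergent or blocker washes might behave differently. Before committing, compare both workflows on scFv-negative phage diluted over your expected range, ideally with a true binder too, and take the most constant background.

Then draw a provisional line at twice that series' average geometric mean. Brightness also reflects display and antigen abundance, so titre, sequence and test your picks on tissue.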